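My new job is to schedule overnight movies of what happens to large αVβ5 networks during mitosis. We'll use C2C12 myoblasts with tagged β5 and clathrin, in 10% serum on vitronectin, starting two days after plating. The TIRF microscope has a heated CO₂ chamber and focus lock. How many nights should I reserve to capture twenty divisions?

Overnight drift is the obvious fear, but the focus lock covers that.

My estimate really hangs on cells already having the structure when filming begins. Having something to bind doesn't mean that they have had time to build it, and I can't follow the fate of something absent. With large networks taking about ten days on vitronectin, I might record twenty divisions and none that answers the question.

I'll plate on very thin fibrillar collagen I, neutralized cold and polymerized for 30 minutes at 37 °C in 5% CO₂. Networks form there in one to three days. The reason is unknown and the comparison unquantified, so I'll fix samples from both coatings at 24, 48 and 72 hours, and book nights according to the division rate and the fraction of cells with networks. I'll confirm the networks by β5 with stonin1, then track their integrin outlines and measure clathrin separately, since it misses most of their area.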